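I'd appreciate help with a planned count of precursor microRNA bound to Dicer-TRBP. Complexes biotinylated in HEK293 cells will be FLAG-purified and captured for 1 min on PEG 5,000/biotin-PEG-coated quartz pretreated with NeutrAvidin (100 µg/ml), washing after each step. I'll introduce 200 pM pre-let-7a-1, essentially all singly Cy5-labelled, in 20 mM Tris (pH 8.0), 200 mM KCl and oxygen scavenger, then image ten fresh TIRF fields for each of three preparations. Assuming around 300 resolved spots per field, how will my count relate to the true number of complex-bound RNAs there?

The straightforward reading is that each resolved spot is one RNA held by an immobilised complex. Each RNA carries one Cy5, and at 200 pM the free molecules diffuse through the evanescent field too quickly to form steady spots. Fresh fields and oxygen scavenger limit bleaching before you count, while the absence of magnesium lets Dicer bind without cleaving.

That reading would fail if a substantial share of the spots were RNA stuck directly to the surface. To inflate your count by even a tenth, you would need about 30 stuck molecules in every field. Your conditions work against that. A PEG 5,000 layer resists nucleic acid adsorption, any exposed quartz is negatively charged at pH 8, like the RNA, and NeutrAvidin lacks the strong positive charge that makes avidin sticky. The RNA is also very dilute, with no divalent cations to bridge it to the surface. On an ordinarily passivated slide I would expect, as a rough estimate, a handful of nonspecific spots per field, or a percent or two of your total. A channel without complexes would put a number on that background, but subtracting it should barely move the result.

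The one-to-one reading therefore holds. Average the ten fields within each preparation, treat the three preparations as your replicates, and take about 300 spots as a good estimate of about 300 complex-bound RNAs per field.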